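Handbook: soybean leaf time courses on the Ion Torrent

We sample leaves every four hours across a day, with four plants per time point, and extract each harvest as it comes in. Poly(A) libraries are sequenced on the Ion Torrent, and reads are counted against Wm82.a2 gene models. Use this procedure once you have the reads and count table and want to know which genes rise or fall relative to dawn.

Most people first keep whatever passes significance, fold-change and abundance cutoffs. However, Wm82.a2 lists dozens of ribosomal DNA (rDNA) segments as genes, and a harvest with extra residual rRNA can push them all through together.

1. Compare transcripts with nuclear and organellar rRNAs, flagging about 90% identity or better over 100 bases. Inspect borderline matches. This step matters most, because protein descriptions may be blank or misleading.
2. Calculate f, rRNA reads divided by total reads, counting each read once. Plot it by harvest and batch, since poly(A) selection leaves variable carryover.
3. Remove flagged models before normalizing and testing, keeping one entry per locus, so that one rRNA difference is not counted dozens of times.
4. Report rising and falling genes with and without flagged models, which can supply a quarter to a third of one direction.
5. Plot surviving hits against f within time points, to catch missed models or preparation effects.

These precautions have not been benchmarked. Step 4 shows how much they matter in your series.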